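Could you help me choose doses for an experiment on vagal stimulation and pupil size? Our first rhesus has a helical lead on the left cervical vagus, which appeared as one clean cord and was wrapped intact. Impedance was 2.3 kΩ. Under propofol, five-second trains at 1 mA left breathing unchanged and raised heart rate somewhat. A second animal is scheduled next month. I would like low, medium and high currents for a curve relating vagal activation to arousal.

Establish what the lead encloses before choosing doses. The rhesus sympathetic trunk can fuse with the vagus, so your single cord may contain both, despite normal impedance. The faster heartbeat is suggestive, although evidence for that sign is sparse. Because the trunk drives pupil dilation, capturing it could produce a convincing curve unrelated to arousal.

First, retest under propofol with spontaneous breathing. Respiratory slowing takes about 15 seconds, so use 30-second biphasic trains (30 Hz, 100 µs per phase), flanked by rests at least as long. Step upward from 0.2 mA, computing 100 × (rate − baseline) / baseline. Breathing should repeatedly drop more than 20% near 1 mA, with little cardiac change.

If tachycardia recurs, plan a revision with your veterinarian. Trace the trunk under magnification, open any shared epineurium while sparing fascicles, exclude the trunk from every coil, and retest. Separate it from the outset in your second animal.

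From two weeks afterward, choose comfortable awake doses around the current at which 10-second trains lower nasal carbon dioxide, roughly 0.5–1 mA. Sympathetic fibers within the vagus may still contribute.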